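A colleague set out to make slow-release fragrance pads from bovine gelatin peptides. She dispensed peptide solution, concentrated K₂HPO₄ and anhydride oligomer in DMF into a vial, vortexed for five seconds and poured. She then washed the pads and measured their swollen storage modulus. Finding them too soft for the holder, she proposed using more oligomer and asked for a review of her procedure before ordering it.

These pads may understate what her recipe can achieve. On contact with peptide, concentrated phosphate causes precipitation, probably because the local salt level is briefly very high. Five seconds is too short to reverse this, and her oligomer was already reacting. Extra cross-linker would not address the resulting unevenness.

She should repeat the same composition in two stages. First, she should vortex only the peptide and phosphate, at four volumes to one, for at least half a minute and until every trace of white has gone. Reasonable starting concentrations in this mixture are 30% (w/v) peptide and 174 mM phosphate. Second, she should add an equal volume of oligomer solution, vortex for five seconds and pour without delay.

Withholding phosphate until the end would still make dissolution overlap with cross-linking, while cutting it would leave fewer reactive amines.

Experience with this procedure is narrow, so she should verify that her bovine material clears. Comparing the remade pads with organic-base controls for modulus, water content and salt-corrected dry mass will then help her judge whether reformulation is needed.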